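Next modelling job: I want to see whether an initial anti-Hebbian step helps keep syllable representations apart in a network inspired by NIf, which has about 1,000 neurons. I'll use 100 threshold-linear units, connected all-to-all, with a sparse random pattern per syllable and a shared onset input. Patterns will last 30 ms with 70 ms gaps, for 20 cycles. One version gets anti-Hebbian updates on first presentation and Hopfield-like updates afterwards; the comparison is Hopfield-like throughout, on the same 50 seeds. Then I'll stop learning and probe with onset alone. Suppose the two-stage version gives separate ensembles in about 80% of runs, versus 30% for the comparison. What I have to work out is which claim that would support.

It would support the claim that, in this model, an initial anti-Hebbian step makes separate syllable ensembles form more reliably than Hopfield-like learning alone. About 40 successes versus 15 on the same 50 seeds is well beyond plausible sampling noise. I'll report both rates and the paired comparison, using McNemar's test.

The mechanism makes sense. Because every syllable shares the onset input, Hopfield-like learning tends to link their active units into one merged ensemble. Anti-Hebbian updates first weaken connections among coactive units, suppressing the common component and decorrelating the responses. Later strengthening then has more distinct patterns to consolidate. Probing with onset alone after learning stops shows that the ensembles are stored in the recurrent weights, since no syllable-specific input remains to impose them.

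Does using 100 units instead of roughly 1,000 undermine this? Size can change summed recurrent input and the number of cycles needed, which would matter if I were predicting how much tutoring a bird requires. Here I'm comparing two rules at the same size, with the same inputs and 20 cycles each, and the shared onset that encourages merging would also be present in a larger network. The comparison stands.

I'll write that initial anti-Hebbian plasticity raised successful separation from about 30% to 80% of runs, making it a candidate mechanism for keeping syllable representations distinct in NIf.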